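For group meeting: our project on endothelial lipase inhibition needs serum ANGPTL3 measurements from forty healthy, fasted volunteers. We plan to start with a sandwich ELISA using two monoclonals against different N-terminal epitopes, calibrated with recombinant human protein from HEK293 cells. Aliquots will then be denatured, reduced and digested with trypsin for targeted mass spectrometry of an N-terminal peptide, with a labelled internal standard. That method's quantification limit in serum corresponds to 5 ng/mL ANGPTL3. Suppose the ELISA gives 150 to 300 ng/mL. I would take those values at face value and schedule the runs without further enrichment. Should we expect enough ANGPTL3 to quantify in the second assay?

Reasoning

An ELISA reading of 150 to 300 ng/mL sits 30 to 60 times above the mass spectrometry limit. For a polypeptide of about 50 kDa, that is roughly 3 to 6 nM against 0.1 nM, and it is a plausible concentration for healthy adults. For the plan to fail, the ELISA would have to overstate the recoverable peptide by more than an order of magnitude.

Could cleavage do that? ANGPTL3 circulates both intact and cut between its coiled-coil and fibrinogen-like domains. However, both antibodies and the peptide report on the N-terminal portion, so the two assays should count largely the same molecules. Association with ANGPTL8 or lipoproteins might hide epitopes, but that would make the ELISA read low, and denaturation should release the protein for digestion.

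Calibration is the next candidate. ANGPTL3 oligomerises, and a recombinant standard could assemble differently from the serum protein. Still, HEK293 material should have broadly similar folding and glycosylation, and while I can imagine a two or threefold discrepancy, nothing here suggests thirtyfold. Heterophilic antibodies could inflate an occasional volunteer's result, but hardly all forty.

On the peptide side, ion suppression is already included in a limit established in serum. A labelled peptide would not correct for incomplete digestion, but even combining 50% recovery with a threefold ELISA overestimate leaves the lowest sample at 25 ng/mL, five times the limit. Partial modification of the peptide would have to be very extensive to erase the remainder, and I have no reason to suspect that.

So yes, I expect enough ANGPTL3 to quantify, with high confidence, even if the two methods disagree somewhat in absolute value. I would schedule the runs as planned, without further enrichment.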